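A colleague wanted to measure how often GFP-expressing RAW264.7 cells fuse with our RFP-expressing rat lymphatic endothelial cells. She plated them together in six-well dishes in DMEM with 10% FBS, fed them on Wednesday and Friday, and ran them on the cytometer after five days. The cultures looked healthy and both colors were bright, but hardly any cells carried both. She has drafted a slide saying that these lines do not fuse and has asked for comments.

The slide blames the cell lines for a result that the medium would be expected to produce. Well-fed co-cultures in 10% FBS normally stay below about 2% double-positive cells, while serum-free ones can reach around 30%. She should repeat the work with serum present only while the cells attach.

1. Make low-glucose DMEM with 1% (10 mg/mL) low-endotoxin, fatty-acid-free BSA. Leave out FBS and endothelial growth factors.
2. Put 50,000 macrophages and 125,000 endothelial cells in each well in 2.5 mL of DMEM with 5% FBS, adjusting the density so that neighbors touch. RAW264.7 cells need no lipopolysaccharide or cytokines.
3. The following morning, wash three times with DPBS containing no calcium or magnesium, and add the BSA medium. This is day zero, and it is the step that matters most.
4. Stay serum-free through day five, collecting a parallel well each day. No feeding timetable is established, so if the medium turns acidic, replace part of it with BSA medium in every serum-free well.
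5. Select live single cells and compute 100 × cells with both GFP and RFP / all RFP-positive cells.

Her original condition becomes the negative control. As a further check, 10 µM TAK-242, which inhibits TLR4, should cut the serum-free signal to roughly a quarter. A blocking antibody against IL-4 or IL-10 at 5 µg/mL should reduce it as well.

A higher count will need scrutiny too, because starvation can kill endothelial cells and macrophages that engulf them turn double-positive. She should measure viability in each line starved alone and pool monocultures at harvest to find the background. On slides coated with 0.2% gelatin, true hybrids should show both proteins throughout the cytoplasm and more than one intact nucleus.

The revised slide should describe the ability of these lines to fuse under stress, without implying how often this happens in an animal.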